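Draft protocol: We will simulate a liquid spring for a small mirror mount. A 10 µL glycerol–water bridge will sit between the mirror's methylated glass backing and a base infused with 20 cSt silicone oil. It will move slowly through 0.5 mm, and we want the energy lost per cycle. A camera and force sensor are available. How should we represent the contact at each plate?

Comments: One boundary holds a free lubricant that can reach the other, so neither can safely be specified in isolation. On a surface that it wets incompletely, a lubricant probably forms a ridge that obstructs the contact line.

Here that surface is the mirror backing. Modelling it as fully lubricated would remove its hysteresis, making the spring seem almost lossless, and dry angles would also give the wrong force loop. The arriving oil roughly doubles its angle range, to about 30°, and leaves no plateaus. The base end slides, and the mirror end mainly changes angle.

1. Measure angle and radius at both ends, in both directions, since the simulation needs measured angles as inputs.
2. Measure the cloaked tension γ by pendant drop.
3. Include small ridges at both plates, with γ cos θ = γog cos θog − γod cos θod. Here θ is the apparent angle, og means oil–gas and od means oil–drop, with oil angles measured through the oil.
4. On the glass, estimate θog (about 35°) and solve for θod at each height. Don't set both to zero.
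5. Check the simulated force loop against the sensor before integrating it.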